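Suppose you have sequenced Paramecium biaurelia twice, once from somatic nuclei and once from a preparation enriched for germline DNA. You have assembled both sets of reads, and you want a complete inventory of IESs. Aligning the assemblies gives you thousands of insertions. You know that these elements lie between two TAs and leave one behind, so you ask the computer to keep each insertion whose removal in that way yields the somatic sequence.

Think about where those insertions come from. An aligner opens a gap between stretches it can match. If the cell removes two elements and keeps three bases between them, that match is too short to hold, and you see one gap. Your program cuts at the outermost TAs, loses the three bases and a retained TA, and rejects both elements.

So save your rejects and test them as pairs. Do the same wherever germline read alignments end in a pile without an accepted call, reassembling if necessary.

Find two close TAs at the somatic junction. Now find them, with the same spacer, inside the germline segment. Allow anything from one base up to the spacing your aligner reliably resolves. Split there. Both pieces must be TA-bounded and at least about 26 bp, counting one TA. Their lengths must add up to the net insertion, and removing them must restore the somatic sequence perfectly. Flag competing splits.

You were probably missing only a few percent of IESs, but how many are paired is uncertain. Chance matches are common, so check reads across the spacer and outer junctions, and sequence some sites from independent DNA.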